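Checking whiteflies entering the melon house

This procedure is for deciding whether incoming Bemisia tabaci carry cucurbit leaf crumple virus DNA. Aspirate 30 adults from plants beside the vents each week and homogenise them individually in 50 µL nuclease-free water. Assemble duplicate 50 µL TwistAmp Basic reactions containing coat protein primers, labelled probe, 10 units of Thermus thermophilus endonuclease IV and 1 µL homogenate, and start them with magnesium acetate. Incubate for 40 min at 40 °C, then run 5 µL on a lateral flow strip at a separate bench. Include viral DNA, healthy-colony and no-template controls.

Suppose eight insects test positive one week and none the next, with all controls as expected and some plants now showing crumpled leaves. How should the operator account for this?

Let's start with what separates our samples from the positive control. The viral DNA is presumably clean, whereas each sample contains crushed insect. The healthy-colony control contains insect too, but it should be negative anyway, so neither control would reveal inhibition of amplification or probe cleavage. Could that have erased the second week's positives?

A whitefly weighs roughly a few tens of micrograms, and we transfer a fiftieth of it, giving about a microgram or less of tissue per 50 µL reaction. That is a very light load for a chemistry that tolerates crude extracts. We also obtained eight positives with the same preparation. Inhibition might hide an occasional weak carrier, but explaining this drop would require it to become much stronger across separately prepared insects in one week. Nothing suggests such a change, so any small loss should be similar in both weeks.

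Next, are we comparing the same population? Each collection contains different insects, and arrivals shift with wind, harvesting and the plants they have left. If the carrier rate had stayed near 8 in 30, or 27%, finding none would be very unlikely. However, zero in 30 is still compatible with a rate of up to roughly 10%. The plants also report an earlier period than the insects do, because symptoms take roughly one to three weeks to appear and persist after the carriers have moved on.

We should therefore read this as a real fall in the proportion of whiteflies carrying viral DNA beside the vents, most likely after a passing influx. The crumpled leaves fit transmission during or before the positive week and give us no reason to reject the negative results. The operator should record the second week as none detected in 30, test the symptomatic plants to confirm the cause, remove infected ones, and continue whitefly control and weekly sampling.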